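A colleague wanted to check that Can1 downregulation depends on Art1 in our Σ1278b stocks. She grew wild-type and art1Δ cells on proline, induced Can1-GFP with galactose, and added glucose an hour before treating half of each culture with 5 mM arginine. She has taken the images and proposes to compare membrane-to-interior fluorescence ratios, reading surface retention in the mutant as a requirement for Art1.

Her design and reading are sound. Proline becomes a problem when cycloheximide is the trigger, because Can1 can then be internalised without Art1 or Bul1/2. That experiment belongs in ammonium medium free of Can1 substrates. Her trigger is arginine, whose transport exposes the Art1 recognition site, so she has no reason to regrow the cells. She should divide mean membrane intensity by mean internal intensity and compare each strain with its untreated half. A fall in the wild type that is lost in art1Δ supports her conclusion.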